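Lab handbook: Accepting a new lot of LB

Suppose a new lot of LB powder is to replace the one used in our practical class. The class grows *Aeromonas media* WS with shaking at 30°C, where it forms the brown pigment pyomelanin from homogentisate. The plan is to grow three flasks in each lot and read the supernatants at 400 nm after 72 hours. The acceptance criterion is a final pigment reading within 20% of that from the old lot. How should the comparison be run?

Use the planned 72-hour reading. Late sampling is a problem when the substance being sought is homogentisate itself. In WS shaken in LB at 30°C, that precursor crests at roughly 24 hours and has dropped below detection by 48, while pigment builds until about 72. The acceptance criterion here concerns finished pigment alone, so the precursor's disappearance takes nothing away from the measurement.

1. Prepare both lots at the same concentration and autoclave them together. Heating affects the colour of broth, so both should receive the same treatment.
2. Put equal volumes into matching flasks, three per lot, and keep some of each broth sterile. Matching the flasks keeps aeration comparable, and the sterile broth provides the blanks.
3. Inoculate all six flasks equally from one starter culture. This prevents a difference between starters from being blamed on the powder.
4. Shake them together at 30°C for 72 hours. An earlier reading would catch the cultures partway through darkening and would not represent their final colour.
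5. Centrifuge a portion from each flask at 16,000 × g for 10 minutes. Cells scatter light and would inflate the absorbance if left in suspension.
6. Read each supernatant at 400 nm against sterile broth from its own lot. LB is yellow, and its background can differ between lots.
7. Dilute any sample that exceeds the instrument's linear range, dilute its blank equally, and multiply the reading by the dilution factor. This keeps the darkest samples from being underestimated.
8. Average the three readings for each lot and divide the new lot's mean by the old lot's mean. The ratio expresses the comparison in the same terms as the criterion.

Accept the new lot if the ratio lies between 0.8 and 1.2, and otherwise keep the class on the old lot.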